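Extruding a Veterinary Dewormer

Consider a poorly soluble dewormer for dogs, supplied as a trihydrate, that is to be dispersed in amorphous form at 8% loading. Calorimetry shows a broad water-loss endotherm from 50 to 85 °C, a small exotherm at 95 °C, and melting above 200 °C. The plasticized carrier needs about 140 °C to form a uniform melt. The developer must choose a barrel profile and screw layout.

Most people would first blend everything and feed it through progressively hotter zones. However, the exotherm suggests that dehydration leaves a disordered solid, which then recrystallizes. In a preblend, that easily dissolved state can vanish before the carrier flows.

The remedy is to have the melt waiting for the drug. Feed only polymer and plasticizer at the throat, and melt them through two kneading blocks. Cool the drug port, remaining barrel and die to within the dehydration range but below recrystallization, here about 65 °C. Probe the melt, which can run 5–10 °C hotter, and adjust the plasticizer to give roughly 1,000–10,000 Pa·s. Meter fully hydrated drug from a second feeder immediately before a 90° kneading block, followed by long-pitch conveying elements. The drug then loses its order while being mixed into fluid polymer.

Evidence for this approach is limited to one drug in one matrix, so run the anhydrous dewormer identically and compare both products by polarized light microscopy. If crystals persist, strengthen the mixing or reduce the loading before raising the temperature.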